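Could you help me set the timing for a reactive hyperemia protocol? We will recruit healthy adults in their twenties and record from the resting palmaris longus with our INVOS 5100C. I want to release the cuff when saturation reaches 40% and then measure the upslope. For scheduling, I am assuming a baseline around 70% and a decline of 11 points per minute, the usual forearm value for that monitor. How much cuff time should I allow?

Allow about three minutes. I would question that estimate if the rate came from a different sort of oximeter than the one on your bench. The time-domain hDOS, for instance, registers about half the INVOS rate of decline, and would still read well above 40% at the predicted moment. But you have an INVOS 5100C, a resting palmaris longus and healthy young participants, which are the conditions under which 11 points per minute holds.

1. Support the arm and wait for a stable baseline.
2. Estimate the duration in minutes as (baseline − 40) ÷ 11. From 70%, that is about 2.7 minutes, and from 75% it is about 3.2.
3. Inflate to 50 mmHg over systolic pressure and make sure the finger pulse is absent.
4. Release when the display reaches 40%, or at your approved time limit if that comes first. Individuals will arrive somewhat earlier or later than the estimate.
5. Record through recovery and fit the upslope the same way for everyone.

No comparison with another device is called for. Build your schedule on 11 points per minute.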